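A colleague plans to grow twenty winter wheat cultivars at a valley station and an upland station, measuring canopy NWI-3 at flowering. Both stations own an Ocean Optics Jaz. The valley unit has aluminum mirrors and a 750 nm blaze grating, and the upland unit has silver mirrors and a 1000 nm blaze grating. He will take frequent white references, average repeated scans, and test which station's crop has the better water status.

**Review:** These two configurations give correlated but offset NWI-3, so the station effect would include an instrument effect. The offset has been mentioned only in passing, with no size or direction that he could apply. Averaging scans won't remove it, and he shouldn't count on white references to do so.

The essential addition is to take one unit to the other station and read the same plots simultaneously, covering wet and dry canopies. Each unit should keep its home panel, height, field of view and processing. For each plot, he should calculate upland-unit NWI-3 minus valley-unit NWI-3 and weigh the result against the smallest station difference of interest.

If the differences are negligible, he can pool. If they are systematic and matter, he should first try subtracting their mean from the upland values, or use a fitted line if they change with the index. He must check this on unused plots, preferably from another day, and carry the remaining error forward.

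I recommend approval with that addition. Without it, he should compare cultivars within stations and report the station contrast as confounded.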